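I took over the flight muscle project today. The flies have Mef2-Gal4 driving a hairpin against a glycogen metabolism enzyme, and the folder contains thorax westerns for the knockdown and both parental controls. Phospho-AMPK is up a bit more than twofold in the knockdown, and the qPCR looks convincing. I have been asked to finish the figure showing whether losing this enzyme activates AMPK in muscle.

What separates the knockdown from its controls? It has less enzyme, but it is also the only genotype making a hairpin. In neurons, a driven hairpin with nothing to silence can push head phospho-AMPK up around two- to threefold. The evidence for that is narrow and doesn't cover muscle, so I can't borrow the number as a correction. I can't assume muscle is exempt, either. The qPCR only tells me the transcript fell, and a second hairpin would carry the same ambiguity.

Here is what I need to do.

1. I'll cross Mef2-Gal4 to a GFP hairpin, matching our line's background, vector, hairpin type and insertion site. This is the cross the figure depends on. The empty landing-site stock won't serve, since it makes no hairpin.
2. I'll also drive three hairpins against genes with no expected link to AMPK, to see how much lines vary. Any of them could have a real effect, so GFP stays the reference. Both parental controls stay in.
3. I'll raise all the genotypes together in independent replicate crosses, put each genotype on every gel, and probe for phospho-AMPK, total AMPK and a loading control.
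4. I'll divide the normalized GFP-hairpin signal by the driver-only signal. That tells me whether thoraces show the artifact at all. I should look at both normalizations, as its size may differ between them.
5. I'll divide knockdown by GFP hairpin, test that contrast, and put its confidence interval in the figure.

If our line falls among the control hairpins, I'll write that these blots don't support an enzyme-specific effect, without claiming to have ruled one out. If it stands clearly above them, I'll confirm with muscle-specific CRISPR. Until those flies are blotted, I'm marking the existing panel as provisional.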